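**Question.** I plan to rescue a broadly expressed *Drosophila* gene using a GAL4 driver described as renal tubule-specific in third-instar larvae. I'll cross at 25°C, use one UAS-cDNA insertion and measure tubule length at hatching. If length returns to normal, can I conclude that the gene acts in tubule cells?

**Best answer.** You're applying a specificity claim from one stage to another. Markers often turn up in additional cells under new conditions, and those cells' effects get misassigned. At zebrafish tail wounds, for instance, a standard macrophage reporter also labels some neutrophils, a different immune cell.

Your tubules form in embryos, so embryonic GAL4 elsewhere could mimic autonomy. That's only a suspicion for your driver, but the worm's "excretory-specific" *pgp-12* and *glt-3* promoters do express in other embryonic tissues, leaving *pgp-12* rescue at hatching suggestive rather than conclusive.

Cross your driver to a reporter and inspect whole embryos throughout tubule development. Before writing "cell-autonomous", confirm by rescue with a driver that is clean at those stages, or by tubule-specific depletion, including a tag-only control if you use a degron.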